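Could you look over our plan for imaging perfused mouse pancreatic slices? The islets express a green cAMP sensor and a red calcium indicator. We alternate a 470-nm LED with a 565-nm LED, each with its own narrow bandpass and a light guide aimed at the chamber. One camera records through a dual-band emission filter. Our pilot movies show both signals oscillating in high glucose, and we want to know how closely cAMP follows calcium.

Before comparing the oscillations, make sure your calcium frames contain only red fluorescence. A 565-nm LED is usually phosphor-converted, with a secondary peak near 425 nm that may fall outside your bandpass's blocking range. That violet light excites the cAMP sensor, whose emission passes the dual-band filter and can make the two rhythms look too alike.

Compare the LED's full spectrum with the filter's transmission, and add a 450-nm longpass to that excitation path. The leak's size is not established, so image a slice expressing only the cAMP sensor with and without the longpass. If its 565-nm frames dim by more than the filter's ordinary transmission loss, repeat the pilots.

Next, handle the red indicator's excitation by blue light. Image purified red protein and buffer at your powers and exposures. The slope of blank-subtracted F470 against F565 is C. Unless the contribution is small beside your green signal, calculate F470 − C × F565 before ΔF/F. Then cross-correlate the traces, treating a negative dip at zero lag as possible oversubtraction.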